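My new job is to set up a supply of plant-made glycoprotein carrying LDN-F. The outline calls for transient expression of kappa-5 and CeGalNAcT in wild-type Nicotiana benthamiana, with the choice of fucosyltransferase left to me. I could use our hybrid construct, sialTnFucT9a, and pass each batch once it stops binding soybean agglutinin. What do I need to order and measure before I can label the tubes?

I should order Schistosoma mansoni FucTD or FucTE and book one round of glycan mass spectrometry. With this carrier and host, those enzymes put LDN-F on most glycans, usually once per glycan, and give no detectable fucosylated terminal GlcNAc.

The hybrid makes a lot of that unwanted product and only limited LDN-F, yet it could pass my lectin test perfectly. The lectin needs accessible GalNAc, and a branch without GalNAc is as invisible to it as a properly fucosylated one. The mixture might come from specificity, expression level or Golgi targeting, but I needn't settle that to choose an enzyme. I can still use the hybrid as a positive control for signal loss.

First I'll infiltrate the carrier, CeGalNAcT and the schistosome enzyme, with each Agrobacterium culture at a final optical density between 0.1 and 0.5. A set without added fucosyltransferase will go through everything alongside. Five to six days later I'll recover the apoplast fluid.

For the quick screen, I'll coat wells at 10 µg/mL protein and probe with lectin at 5 µg/mL, then blot for LDN-F with antibody 290-2E6.

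The measurement that justifies the label comes next. I'll release glycans from purified carrier, attach anthranilic acid and take negative-ion MALDI-TOF spectra. I'll take them again after treatment with β-N-acetylglucosaminidase plus β-N-acetylhexosaminidase, since some different structures share a mass. With core xylose and fucose, I want LDN-F at m/z 1860 and no resistant peak at 1657, which is 203 Da lower.

If I see neither product, I'll check loading and transferase activity. A large 1657 peak means I write "mixture" or try the other schistosome enzyme and remeasure. If LDN-F dominates without it, I'll label the tubes and rely on lectin and blot from then on.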